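Put an electrode on a neuron in a mouse with a conditional receptor deletion, and you may find no receptor current at all. Yet that brain region can stain almost normally for the RNA, and the mouse can pass its tasks, possibly because the remaining cells suffice.

Now take a Borrelia mutant that colonises ordinary mice badly. In immunodeficient mice it can equal its parent, probably because both approach the greatest burden the host will carry. Lower the dose, and the defect reappears. Both are tests that a damaged system can pass with full marks.

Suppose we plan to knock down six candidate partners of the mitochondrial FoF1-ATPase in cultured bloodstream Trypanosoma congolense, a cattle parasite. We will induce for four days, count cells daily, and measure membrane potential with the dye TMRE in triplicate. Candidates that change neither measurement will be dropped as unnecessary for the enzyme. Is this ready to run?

Notice that we are clearing a component because something downstream carries on. When a fraction of normal activity sustains full output, the rest can vanish unseen. Growth is our mouse behaviour, and dye uptake our bacterial burden. In the related T. brucei, both can survive the loss of nine tenths of a subunit, so I suspect we would throw away real partners.

We need a harder test, and the analogies cannot choose it. In T. brucei, direct inhibition with oligomycin separates strong knockdowns from controls only about twofold. Carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme, can give tenfold or more, though the evidence is limited. So before screening, pilot both drugs on a viable knockdown of a known subunit in T. congolense. Use ten threefold dilutions, allowing for millimolar carboxyatractyloside, read viability with resazurin, and divide the uninduced EC50 by the induced. Adopt the carrier inhibitor if its shift stands further above replicate scatter.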